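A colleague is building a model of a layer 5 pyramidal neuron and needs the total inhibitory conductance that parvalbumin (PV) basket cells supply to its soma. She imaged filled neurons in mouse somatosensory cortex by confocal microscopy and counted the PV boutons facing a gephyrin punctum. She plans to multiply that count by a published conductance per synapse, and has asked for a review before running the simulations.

This count probably understates the conductance. Roughly a fifth to a third of somatic inhibitory synapses lack detectable gephyrin, as can over half of confocal PV appositions, some of which are bystanders. Requiring it favours large boutons, and its absence does not establish silence. She should restain, count PV/VGAT boutons with GABA-A receptor α1 between bouton and soma, and score gephyrin separately. Findings differ between labs, so she should check some gephyrin-negative contacts by serial electron microscopy before using the count as an absolute model input.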